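A virologist would naturally assume that untreated virus in a refrigerator remains native. Yet the F protein of respiratory syncytial virus flips irreversibly into another shape, and little of the original may remain after a few days. A test for total F still gives a reassuring signal.

The general point is that keeping everything in the tube does not keep it in its starting state.

**Exercise**

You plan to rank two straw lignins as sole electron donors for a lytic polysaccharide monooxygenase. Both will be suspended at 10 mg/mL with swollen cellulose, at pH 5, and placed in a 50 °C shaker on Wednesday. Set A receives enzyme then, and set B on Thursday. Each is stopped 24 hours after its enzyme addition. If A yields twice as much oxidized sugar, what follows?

**Solution**

The reaction times match, but the mixtures differ in age, and the older has had a chance to change. Set B corresponds to the stored virus. Its unchanged lignin loading, like total F, says what is present without saying what condition it is in.

Holding lignin with cellulose for a warm day can depress the later yield. B may therefore lose because of its schedule, and the ranking cannot be trusted. Unlike the refolding of F, this effect is unexplained and could involve either solid. Results also differ among laboratories, so you cannot assume that it accounts for the gap.

Repeat the ranking with each lignin kept dry until it is combined with cellulose, buffer and enzyme. If B must start on Thursday, assemble all of B on Thursday. Check the delay separately by running replicate fresh and day-old mixtures of B, each for 24 hours with enzyme. A blank-corrected ratio of held to fresh clearly below one would show that waiting penalizes it.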